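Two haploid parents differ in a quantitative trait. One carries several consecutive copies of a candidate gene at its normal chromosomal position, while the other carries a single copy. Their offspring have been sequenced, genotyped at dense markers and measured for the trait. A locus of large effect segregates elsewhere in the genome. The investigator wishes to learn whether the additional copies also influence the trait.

An offspring inherits flanking markers and an array together, but the array can subsequently differ in length from the parent's. Suppose each copy adds b to the trait, and the parents differ by D copies. Faithful transmission gives a marker effect of bD.

If the offspring haplotype classes actually differ by M copies on average, the marker effect becomes bM = fbD, where f = M/D. Required sample size varies roughly with the inverse square of the effect, so it grows as 1/f². Retaining a third of the contrast demands about nine times as many offspring. Denser markers cannot help, because they only refine ancestry.

Regression on actual copies estimates b without this dilution. Therefore, measure every phenotyped offspring by quantitative PCR or by the ratio of deduplicated repeat depth to single-copy flanking depth. These counts also supply f, which cannot be predicted for an untested array.

Finally, the major-locus allele g, coded 0 or 1, may alter the response. Fit trait = a + b × copies + c × g + d × copies × g, and report both slopes, b and b + d, with confidence intervals.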